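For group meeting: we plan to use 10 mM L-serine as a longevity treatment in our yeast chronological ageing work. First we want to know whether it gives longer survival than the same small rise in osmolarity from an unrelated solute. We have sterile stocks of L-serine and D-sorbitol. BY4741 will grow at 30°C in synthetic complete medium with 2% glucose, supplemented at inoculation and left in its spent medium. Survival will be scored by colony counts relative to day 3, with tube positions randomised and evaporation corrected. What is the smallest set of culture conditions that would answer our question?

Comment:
Our question is a comparison between two supplements, so any extra culture has to protect that comparison from being misread. The first possibility is a poor osmotic match. Serine is mostly a zwitterion at the pH of this medium and sorbitol does not dissociate, so 10 mM of either adds about 10 milliosmoles per litre. The cells will consume serine, whereas BY4741 should leave sorbitol essentially untouched, but that drift is small beside the disappearance of roughly 110 mM glucose and the accumulation of ethanol. Matching at inoculation is adequate.

Could serine look protective merely because sorbitol shortens survival? Yeast tolerates sorbitol at a hundred times this concentration, which makes harm improbable. An unsupplemented culture would tell us whether the small osmotic rise does anything by itself, but whichever way it came out, it would not change whether serine beats sorbitol.

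Serine might also alter acidification or acetate accumulation, both of which matter when cells stay in spent synthetic medium, or change how this auxotroph uses its required amino acids. Those would be ways in which serine works beyond osmolarity, so buffered cultures, transfers to water and other amino acids belong to a later study of mechanism, once we have an effect to explain.

Finally, more colonies could reflect more growth or a more concentrated culture. Expressing each culture relative to its own day 3 count takes care of different yields, and we already correct evaporation and randomise position. Late regrowth can mimic survival, but it usually appears after most cells have died, leaving the main decline readable from the counts we are collecting anyway.

We will therefore run two conditions, synthetic complete medium with 10 mM added L-serine and the same medium with 10 mM D-sorbitol, using our usual independent replicate cultures. We are confident that this pair answers the question as we have posed it.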